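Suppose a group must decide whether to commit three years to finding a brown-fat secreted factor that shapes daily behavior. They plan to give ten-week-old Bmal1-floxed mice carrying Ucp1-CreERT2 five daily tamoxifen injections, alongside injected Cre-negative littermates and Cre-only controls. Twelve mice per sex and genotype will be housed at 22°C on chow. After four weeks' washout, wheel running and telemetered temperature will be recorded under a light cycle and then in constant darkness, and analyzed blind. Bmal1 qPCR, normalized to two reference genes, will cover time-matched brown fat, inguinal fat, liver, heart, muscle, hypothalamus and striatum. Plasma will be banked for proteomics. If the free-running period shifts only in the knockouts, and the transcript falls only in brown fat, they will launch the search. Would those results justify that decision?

Free-running period is set mainly by the suprachiasmatic nucleus and the circuits acting on it, so attributing a shift to brown fat requires strong evidence that the brain was untouched.

Several alternatives are already covered. Injected littermates and Cre-only mice address tamoxifen and Cre toxicity, and four weeks is a reasonable washout. Adult induction avoids recombination from transient embryonic expression. Time-matched sampling keeps the normal Bmal1 rhythm from masquerading as deletion.

The weak point is the specificity test. Bulk qPCR works when the affected cells make up much of the sample, as in liver or fat. The hypothalamus consists of many small populations with distinct jobs, and complete deletion in roughly one percent of its cells would vanish into assay noise while potentially changing behavior. Ucp1 drivers cannot be assumed silent in the adult brain, and tamoxifen reaches it. A period shift with apparently normal hypothalamic transcript is therefore just what either a fat signal or a small neuronal deletion could produce. Cre-only controls cannot separate these, because they have no floxed gene to lose.

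Even a true brown-fat effect need not be secreted. At 22°C mice depend on thermogenesis, and altered heat production or sensory nerve signaling could change running, which itself feeds back on period. Telemetry helps assess the thermal route, but banked plasma can only supply correlations.

I am fairly confident those results alone would not justify three years, and I would require two things first. Map recombination at cellular resolution under the same tamoxifen schedule, using a Cre reporter with BMAL1 staining in the suprachiasmatic nucleus and across the brain. Then, if the brain looks clean, test whether wild-type brown fat grafted into knockouts corrects the period better than knockout grafts do. Rescue by tissue lacking its original nerve connections, without a corresponding temperature change, would make a secreted factor a reasonable bet. Without that evidence, they risk searching plasma for an effect that originates in neurons.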